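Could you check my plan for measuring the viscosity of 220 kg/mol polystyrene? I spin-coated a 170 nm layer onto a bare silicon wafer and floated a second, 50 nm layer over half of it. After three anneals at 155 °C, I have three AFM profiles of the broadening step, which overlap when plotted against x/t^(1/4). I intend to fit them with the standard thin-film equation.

Go ahead with the standard fit. Slip would matter on smooth amorphous fluoropolymer, where polystyrene above roughly 100 kg/mol has a slip length of 300–350 nm even in slow levelling. That length scales as monomer size times monomers between entanglements, and it would make your viscosity appear severalfold too low. Your film is on bare silicon, however, which is the usual no-slip reference. Fix the measured thicknesses, fit ∂h/∂t = −(v/3) ∂/∂x[h³ ∂³h/∂x³] for v, and divide the surface tension at 155 °C by v to obtain the viscosity.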